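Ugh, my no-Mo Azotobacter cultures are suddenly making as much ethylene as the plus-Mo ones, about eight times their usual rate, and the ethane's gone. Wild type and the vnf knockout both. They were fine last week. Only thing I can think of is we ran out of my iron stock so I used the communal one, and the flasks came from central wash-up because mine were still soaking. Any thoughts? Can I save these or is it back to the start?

That's almost certainly molybdenum contamination: high ethylene without ethane, even in the vnf knockout, points to Mo-nitrogenase. I'd restart, because Azotobacter stores Mo and washing won't remove it. Either suspect could supply enough, though I'd bet on the iron.

1. Make fresh high-purity iron stock and medium, using your acid-washed flasks or new plastic.
2. Restart from last week's Mo-starved cells if you have any. Otherwise, use freezer stocks and allow three or four Mo-free passages. Today's cultures could recover too, but probably no faster.
3. Check that ethane is back in the wild type before resuming.

To find the culprit, grow depleted cells with communal iron in a clean flask, fresh iron in a wash-up flask, and fresh iron in a clean flask. If all three run high, check your water and sugar.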